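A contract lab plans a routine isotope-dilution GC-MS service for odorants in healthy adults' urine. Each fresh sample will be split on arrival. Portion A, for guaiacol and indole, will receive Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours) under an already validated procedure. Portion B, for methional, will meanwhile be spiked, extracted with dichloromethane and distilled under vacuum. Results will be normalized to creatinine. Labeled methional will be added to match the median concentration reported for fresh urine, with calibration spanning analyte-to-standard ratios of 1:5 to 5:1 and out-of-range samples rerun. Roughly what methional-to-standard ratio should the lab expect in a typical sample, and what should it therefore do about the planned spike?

My starting estimate is 1:1, since the spike matches the median for fresh urine. That holds if portion B still represents fresh urine when measured, if analyte and standard are recovered equally, and if these donors resemble those behind the reported median.

The first condition worries me most. Urine contains far more methionine than methional, so even slight oxidative or Strecker degradation could create enough unlabeled methional to swamp the spike, and isotope dilution would not correct for it. Fifteen warm hours with a crude snail enzyme preparation could plausibly do that. But only portion A is incubated. Portion B is separated on arrival and extracted in the meantime, so it sees neither the enzyme nor the long warm hold.

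Could B's own workup do the same? Methionine is zwitterionic and stays in the water during dichloromethane extraction. Vacuum distillation needs little heat and leaves nonvolatile precursors behind before anything reaches the hot injector. I see no convincing route to substantial formation there. Some methional may oxidize or evaporate, but the label goes in before extraction and will be lost in the same proportion.

That leaves the donors. Hydration and diet can shift concentrations severalfold, and creatinine normalization will do nothing to the ratio the instrument sees. Still, I have no reason to expect healthy adults to fall systematically on one side of the fresh urine median. The calibration allows a fivefold departure in either direction, which accommodates a modest mismatch between populations, and the planned reruns cover the tails.

I expect a ratio of roughly 1:1 in a typical sample, with little risk of routinely exceeding the calibration. The lab should keep the planned spike and go ahead.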